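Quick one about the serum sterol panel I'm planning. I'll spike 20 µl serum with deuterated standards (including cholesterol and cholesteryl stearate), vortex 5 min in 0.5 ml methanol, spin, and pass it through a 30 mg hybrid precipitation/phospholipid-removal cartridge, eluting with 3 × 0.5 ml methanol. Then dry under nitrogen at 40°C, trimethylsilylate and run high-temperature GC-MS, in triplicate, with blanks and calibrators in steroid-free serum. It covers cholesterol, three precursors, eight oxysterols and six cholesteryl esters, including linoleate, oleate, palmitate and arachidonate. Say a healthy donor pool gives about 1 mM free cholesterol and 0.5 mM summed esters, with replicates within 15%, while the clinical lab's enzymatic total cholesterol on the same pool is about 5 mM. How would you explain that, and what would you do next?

Your esters are only a third of the measured cholesterol, whereas healthy serum is roughly 70–75% esterified. A 5 mM total implies about 1.4 mM free and 3.6 mM esterified, so nearly all the shortfall is in the esters. Your panel includes the dominant species, so unmeasured ones can't explain it.

I'd suspect the methanol. It extracts free sterols well but dissolves cholesteryl esters poorly, so most probably stayed with the protein pellet or cartridge. Deuterated stearate would correct that only if it were lost equally, and a solvent spike doesn't readily equilibrate with esters inside lipoprotein cores. Spiked calibrators share that weakness, and a consistent loss still gives tight replicates.

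Don't report these ester concentrations. Re-extract the pellet and elute the used cartridge separately with hexane/isopropanol or chloroform/methanol to locate the missing material. Then switch to a Folch or MTBE extraction, omitting the cartridge or validating a less polar eluent. Check that free cholesterol plus esters approaches 5 mM and agrees with a saponified aliquot.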